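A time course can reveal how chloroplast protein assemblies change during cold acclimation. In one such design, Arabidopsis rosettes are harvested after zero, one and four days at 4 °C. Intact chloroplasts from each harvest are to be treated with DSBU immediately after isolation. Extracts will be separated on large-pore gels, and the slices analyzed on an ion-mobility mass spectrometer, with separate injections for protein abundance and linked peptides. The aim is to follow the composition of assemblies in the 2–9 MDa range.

The choice that most affects this experiment is the detergent, which should be 1% SDS. Native gel practice favors digitonin, but its yield drops as chloroplasts become more heavily cross-linked, possibly because the crowded thylakoids become fastened together. Dodecyl maltoside releases little above 2 MDa, and Triton X-100 is only a partial remedy. No spectrometer can detect protein discarded in the pellet. SDS brings more of it into solution while the covalent links keep assemblies connected.

Treat every harvest identically.

1. Suspend the chloroplasts at 0.3 µg chlorophyll per µL, and reserve a control portion that will receive no cross-linker.
2. Add DSBU to 1 mM, with 10% DMSO final, and leave for two hours at room temperature.
3. Prepare 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Mix it 1:1 with each sample and control.
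4. Extract for 20 minutes at room temperature, and pellet debris for two minutes at 20,000 × g.
5. Apply extract corresponding to 20 µg chlorophyll to a large-pore gradient gel. Omit Coomassie, since bound SDS charges the proteins.
6. Make the cathode buffer with 0.1% SDS instead of Coomassie. Raise the voltage from 0 to 100 V over 45 minutes, and onward to 460 V over 18 hours.
7. Slice, digest and analyze the lanes. Use the control to establish that high-mass signal depends on DSBU.

The evidence behind these conditions is limited, so pilot them first. Hold SDS constant and vary DSBU from 0.5 to 5 mM, expecting 1–2 mM to be suitable. Judge by summed iBAQ intensity and cross-link counts per target slice, as faint lanes can still give good MS signal.

Native standards may not calibrate these gels, so masses are only apparent. Verify that known subunits migrate together, and support new partners with interprotein links, remembering that real contacts can go undetected. Improved recovery does not demonstrate native structure or activity.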